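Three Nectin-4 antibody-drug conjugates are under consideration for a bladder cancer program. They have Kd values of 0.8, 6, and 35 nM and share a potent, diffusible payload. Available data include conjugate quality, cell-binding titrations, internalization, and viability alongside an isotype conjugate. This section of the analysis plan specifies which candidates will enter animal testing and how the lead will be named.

Advance every sound conjugate that binds specifically and internalizes, even if its viability curve matches the isotype's. Background killing can mask a moderate binder that would penetrate tumors better and circulate longer, so any selectivity cutoff risks losing the winner.

Compare candidates and isotype in xenografts at matched molar doses and drug loading, reducing doses about threefold until candidates separate. Follow regrowth for six to seven weeks and circulating antibody for at least three. Because evidence for moderate affinity is limited, name the lead on observed low-dose durability and tolerability.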